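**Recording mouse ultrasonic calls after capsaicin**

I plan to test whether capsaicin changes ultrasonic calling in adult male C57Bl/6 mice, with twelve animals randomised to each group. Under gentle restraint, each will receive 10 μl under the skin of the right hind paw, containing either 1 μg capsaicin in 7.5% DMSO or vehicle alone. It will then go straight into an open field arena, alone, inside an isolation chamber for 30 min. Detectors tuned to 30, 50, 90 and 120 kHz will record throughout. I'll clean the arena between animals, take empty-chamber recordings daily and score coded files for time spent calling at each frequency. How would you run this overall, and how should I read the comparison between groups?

Run it as planned, and read a difference between groups as the effect of capsaicin on calling. Restraint, the needle and the injected fluid could each alter calling, but both groups receive all three, with the same DMSO, so they cannot create that difference. To mask it, they would have to drive calling near its ceiling or silence it for much of the session, which is unlikely after brief handling and a 10 μl injection.

Acclimatise the mice to the room, interleave treatments across days, and use coded syringes with one handler. Keep the delay from injection to recording constant, and set detection thresholds from your empty-chamber files before decoding.

Treat each mouse as one observation. Capsaicin acts mostly within roughly the first five minutes, so specify that window in advance alongside the 30 min total. Lone adult males often call little, so use a rank or permutation test, correct for the four frequencies, and report effect sizes with intervals. No difference would mean no detectable change in calling, which can happen even when the paw hurts.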